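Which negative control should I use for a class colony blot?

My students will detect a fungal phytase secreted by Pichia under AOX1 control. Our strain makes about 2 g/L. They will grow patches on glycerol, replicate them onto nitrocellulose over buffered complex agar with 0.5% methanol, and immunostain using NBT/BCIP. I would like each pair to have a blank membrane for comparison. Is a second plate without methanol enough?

Give each pair an empty-vector strain as the blank. A secretor as strong as yours can stain as darkly without methanol as with 1%. Leaving glycerol probably lets AOX1 run a little, and hours of accumulated protein then saturate the stain. The evidence for this is thin, so rehearse both strains before class, keeping methanol-free plates away from methanol vapor. Wash off the cells and develop the membranes equally. If students should see induction, add a weak secretor, whose staining is likely to rise between roughly 0.05 and 0.2% methanol.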